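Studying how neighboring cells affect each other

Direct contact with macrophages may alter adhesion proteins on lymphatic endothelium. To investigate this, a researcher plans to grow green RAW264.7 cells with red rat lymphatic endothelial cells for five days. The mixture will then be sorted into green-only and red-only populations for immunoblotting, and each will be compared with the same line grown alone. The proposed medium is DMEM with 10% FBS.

The right medium depends on which cells are to be collected. Serum is an obstacle when this pairing is used to obtain candidate hybrids. With one or more rat lymphatic lines, RAW264.7 co-cultures in 10% FBS leave less than 2% of the endothelial cells double-positive. Overnight attachment followed by five days in serum-free DMEM with 1% BSA raises that share to nearly a third.

Here, however, the sorter will collect only single-color cells. Any cell carrying both labels is lost material, whether it arose through fusion or through uptake of debris. A small double-positive population is therefore an advantage, and withdrawing serum would add starvation to an experiment about contact.

The ordinary procedure applies. Seed the mixed and single-line wells on the same day, use one lot of serum, and feed them on the same schedule. At harvest, set the color gates with the single-line cultures, and exclude dead cells, doublets and double-positive events. Pass the controls through the sorter too, so that handling is matched. Keep every well in DMEM with 10% FBS from seeding to harvest.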